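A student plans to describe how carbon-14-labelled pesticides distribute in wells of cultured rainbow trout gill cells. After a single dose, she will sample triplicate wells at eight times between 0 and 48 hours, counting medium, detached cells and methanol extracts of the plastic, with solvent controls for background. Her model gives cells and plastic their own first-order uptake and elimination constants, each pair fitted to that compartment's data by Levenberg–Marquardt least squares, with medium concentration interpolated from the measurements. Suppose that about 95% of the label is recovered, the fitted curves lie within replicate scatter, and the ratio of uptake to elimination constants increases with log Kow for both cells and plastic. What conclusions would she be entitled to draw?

In this model, each compartment gains pesticide in proportion to the medium concentration and loses it in proportion to its own content. Cells and plastic affect each other only by changing the concentration in the medium.

Since they draw on the same pool, one might wonder whether they must be fitted together. That would matter if she assumed a constant medium concentration, or predicted it while ignoring one of the sinks. Her measured medium curve, however, already contains the depletion caused by both. Given that input, the two equations are independent. With good recovery and curves within replicate scatter, a joint fit should give similar constants, although their uncertainties might differ somewhat.

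She is therefore entitled to conclude that medium, cells and plastic account for nearly all the label, with only about 5% lost to evaporation, handling or other routes. Reversible first-order exchange adequately describes uptake by both cells and plastic over 48 hours at the dose tested, and she can report each pair of constants with its confidence intervals.

The ratio of uptake to elimination constants estimates each compartment's equilibrium partition coefficient relative to medium. Its rise with log Kow shows that the more hydrophobic pesticides partition more strongly into both cells and plastic. For those compounds, the nominal dose will increasingly overstate the concentration remaining in the medium. These conclusions describe the carbon-14 label under her culture conditions.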